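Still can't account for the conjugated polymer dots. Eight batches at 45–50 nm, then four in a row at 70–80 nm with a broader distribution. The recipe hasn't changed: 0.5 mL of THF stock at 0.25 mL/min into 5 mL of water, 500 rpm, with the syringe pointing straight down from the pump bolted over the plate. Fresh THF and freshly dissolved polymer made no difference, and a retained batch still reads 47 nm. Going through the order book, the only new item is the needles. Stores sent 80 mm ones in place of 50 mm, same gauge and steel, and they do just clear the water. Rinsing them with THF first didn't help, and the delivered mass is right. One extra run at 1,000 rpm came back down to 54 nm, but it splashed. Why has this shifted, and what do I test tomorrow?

My best bet is the lost drop height. With the pump fixed, the longer needles cut the fall by 30 mm, so drops that used to plunge in now land gently, and the buoyant THF mixes slowly at the surface. That gives larger, broader dots, and explains why 1,000 rpm helped.

Tomorrow, use one stock at 500 rpm and run duplicates at the current gap and with 30 mm more, by lowering the plate or raising the pump. If neither moves, borrow a 50 mm needle. A return to 45 to 50 nm confirms it, and that gap belongs in the protocol.

If they stay large, check that the drops land in the same spot as before, then try injecting rapidly below the surface beside the bar, which may give smaller dots.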